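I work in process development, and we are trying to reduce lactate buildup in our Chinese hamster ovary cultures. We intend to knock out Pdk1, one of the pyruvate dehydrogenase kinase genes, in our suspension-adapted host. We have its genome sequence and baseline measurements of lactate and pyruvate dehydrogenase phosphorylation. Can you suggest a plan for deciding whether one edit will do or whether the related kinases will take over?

The usual approach is to confirm the edit and compare clones with the host, but that assumes the host expresses every kinase in its genome. If Pdk1 is silent, you will remove nothing. If a relative is silent, you will end up without two. Human HAP1 cells can have such a gap for FASTKD2, though not all laboratories find it. That predicts nothing about your host, so test it directly.

Before buying guides, run RT-PCR and immunoblots for Pdk1 through Pdk4 on your own cell bank. Include expressing control cells, and make sure the antibodies recognize hamster proteins. These kinases are mitochondrial, so load enriched mitochondria next to lysate and use a mitochondrial loading control.

If Pdk1 is undetectable, choose an expressed target or another host. If another kinase is undetectable, document it and judge compensation only for those present. Restoring it in host and knockout would show whether it softens the effect.

After cloning, measure all four kinases and pyruvate dehydrogenase again. A relative that rises could mask the edit, while one that falls could exaggerate it. Confirm that re-expressing Pdk1 returns them to host levels.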